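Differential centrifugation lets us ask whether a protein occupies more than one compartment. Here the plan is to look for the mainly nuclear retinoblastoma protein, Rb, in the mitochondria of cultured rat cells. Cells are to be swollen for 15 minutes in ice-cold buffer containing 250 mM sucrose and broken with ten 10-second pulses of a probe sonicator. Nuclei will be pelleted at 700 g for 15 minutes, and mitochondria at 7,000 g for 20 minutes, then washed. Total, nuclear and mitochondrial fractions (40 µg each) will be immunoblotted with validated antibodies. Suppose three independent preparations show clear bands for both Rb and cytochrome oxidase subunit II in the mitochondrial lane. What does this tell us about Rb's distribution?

The separation depends on nuclei remaining whole until the 700 g spin, so each earlier step matters. Buffer containing 250 mM sucrose is approximately isotonic and will cause little swelling, leaving the sonicator to do the breaking. Cavitation does not stop at the plasma membrane. A total of 100 seconds of probe sonication resembles treatments used deliberately to rupture nuclei and shear chromatin.

Rb associates with chromatin and the nuclear framework. Once nuclei are fragmented, many Rb-bearing pieces will be too small to sediment at 700 g but large enough to sediment at 7,000 g. Released chromatin can also stick to organelles. Washing removes soluble Rb, but the fragments pellet again with the mitochondria. Because Rb is concentrated in nuclei, nuclear material amounting to roughly a few percent of the 40 µg load could give a visible band, and this treatment could easily contribute more. Three preparations would reproduce the same contamination.

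The antibodies cannot resolve this. Validation establishes that the band is Rb, without establishing where it was in the living cell. Cytochrome oxidase subunit II shows that the pellet contains mitochondrial inner membrane, but says nothing about what accompanies it.

The result therefore shows only that Rb sediments in a mitochondria-containing pellet after sonication. Nuclear debris is the likeliest explanation, and a real mitochondrial pool is neither demonstrated nor excluded. The cells should instead be broken gently with a Dounce homogeniser or needle, with intact nuclei confirmed by microscopy, and the mitochondria purified on a density gradient. The fractions should then be probed for histone H3 and a lamin alongside a dilution series of nuclear material. Rb that follows mitochondria in clear excess of measured nuclear carryover would support a second location.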